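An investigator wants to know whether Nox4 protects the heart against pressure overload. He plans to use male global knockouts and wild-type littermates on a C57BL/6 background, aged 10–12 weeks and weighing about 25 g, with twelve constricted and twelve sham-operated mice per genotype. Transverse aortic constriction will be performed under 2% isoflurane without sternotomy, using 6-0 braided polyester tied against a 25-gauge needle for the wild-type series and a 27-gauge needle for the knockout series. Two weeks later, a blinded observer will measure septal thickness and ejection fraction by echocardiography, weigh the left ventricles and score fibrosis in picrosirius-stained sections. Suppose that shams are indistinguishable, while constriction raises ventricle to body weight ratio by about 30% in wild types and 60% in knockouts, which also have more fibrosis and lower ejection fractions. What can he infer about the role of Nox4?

I first want to know what separates the two constricted groups besides Nox4. Background, age, weight and suture match, but the needles differ, and the needle sets the opening left in the aorta. A 25-gauge needle is about 0.51 mm across and a 27-gauge about 0.41 mm, so the knockouts get roughly 35% less lumen area.

Is that enough to matter? At equal flow, the pressure drop across a stenosis scales roughly with the inverse square of its area, suggesting a gradient about 2.4 times larger. Flow will adjust, so that is only a rough guide, but these gauges are used to produce distinctly different severities of overload. The tighter band could plausibly turn 30% hypertrophy into 60%, with more fibrosis and lower ejection fraction, even in wild types.

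Would the error cancel? Ordinary variation in knot tying would tend to average out, but this difference follows genotype in every animal. Normalising to shams cannot remove it because shams carry no band, and blinding only ensures that the confounded difference is measured fairly. Adjusting for measured gradients would help little if the groups barely overlap.

I conclude that he cannot infer that Nox4 is protective. The knockouts would be expected to fare worse even if Nox4 did nothing, and the shams show only that its loss has no evident baseline effect on these measures. He should use one gauge for both genotypes, interleave the operations with the surgeon blinded, and confirm comparable Doppler gradients early after surgery, before ventricular function diverges.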